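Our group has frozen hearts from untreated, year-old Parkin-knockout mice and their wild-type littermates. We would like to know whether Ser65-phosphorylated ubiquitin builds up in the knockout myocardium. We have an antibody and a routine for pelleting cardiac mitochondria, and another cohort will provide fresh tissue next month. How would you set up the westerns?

Mitochondria that carry this mark are often damaged, and damaged mitochondria need not purify with healthy ones. In parkin-null flies, crude mitochondrial pellets largely miss an accumulation that is obvious in total lysate. Whether mouse heart behaves similarly is something you must test, so begin with unfractionated tissue.

Homogenise a piece of each ventricle directly in ice-cold RIPA with phosphatase and protease inhibitors. Allow the detergent 10 minutes on ice before clearing at 21,000 × g. Nothing should be thrown away until the membranes have dissolved. Start with 30 µg per lane, normalise to a total-protein stain, and check specificity with a USP2-treated aliquot.

When fresh hearts arrive, reserve some homogenate in detergent and put the rest through your routine. For both genotypes, blot that total beside every pellet and supernatant, including the first debris pellet. Adopt the mitochondrial fraction only if it retains any genotype difference present in the total. Good ATP5A recovery is insufficient, because damaged organelles can lose that protein. If all lanes are blank, conclude only that the mark is below detection.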